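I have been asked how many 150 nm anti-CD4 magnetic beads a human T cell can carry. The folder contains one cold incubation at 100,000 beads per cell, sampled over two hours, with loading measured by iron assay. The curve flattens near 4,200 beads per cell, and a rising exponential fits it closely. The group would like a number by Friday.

A binding curve like this can flatten at about half of capacity even with some 95% of the beads still free. Possibly only a minority bind well and those run out first, so waiting longer in that suspension is unlikely to help me.

What I need is fresh beads. I'll put a million cells in 100 µL of cold PBS with BSA, add 100,000 beads per cell, and incubate for 30 minutes at 4°C, mixing every 10. Then I'll spin at 300 × g for 10 minutes, discard the liquid, and repeat with new beads. Parallel tubes will get one to five rounds, followed by two washes and the iron assay. Antigen-negative cells will go alongside, since nonspecific sticking builds up too.

The evidence for this approach is narrow, so I'll also run one incubation matched for total dose and time. Friday's number will be the loading at which another round adds nothing, probably after about three. Until then, 4,200 is only an apparent plateau at this dose.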